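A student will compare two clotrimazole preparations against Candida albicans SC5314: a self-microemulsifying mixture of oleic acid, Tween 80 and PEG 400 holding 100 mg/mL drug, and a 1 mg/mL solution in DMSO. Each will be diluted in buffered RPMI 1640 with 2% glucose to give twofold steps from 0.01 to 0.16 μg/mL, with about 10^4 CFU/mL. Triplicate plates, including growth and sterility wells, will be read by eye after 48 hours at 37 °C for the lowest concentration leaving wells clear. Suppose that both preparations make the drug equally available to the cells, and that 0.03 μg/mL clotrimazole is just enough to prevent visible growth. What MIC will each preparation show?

The MIC is the lowest tested concentration that prevents visible growth, so it depends on where the true threshold falls in the dilution series. Twofold steps give 0.01, 0.02, 0.04, 0.08 and 0.16 μg/mL. A threshold of 0.03 μg/mL lies between the second and third steps.

The preparations contain different vehicles, and oleic acid, Tween 80 or DMSO could affect yeast growth if enough reached the wells. The dilutions settle whether that matters. Bringing the 100 mg/mL mixture down to 0.16 μg/mL requires a 625,000-fold dilution, leaving roughly 0.00016% total vehicle in the strongest well. The 1 mg/mL solution is diluted 6,250-fold, leaving 0.016% DMSO, far below the 1% routinely used in antifungal susceptibility tests. Near the endpoint, both amounts are another fourfold lower. Neither vehicle should inhibit or support growth enough to move the reading.

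Azoles can leave faint trailing growth that makes a clear-well endpoint hard to read at 48 hours. Here, however, 0.03 μg/mL is given as sufficient to prevent visible growth, so the threshold already describes the endpoint being scored.

Because the drug is equally available from both preparations, matching wells expose the cells to the same effective concentration. The hundredfold difference in stock strength changes only how much dilution is needed. In both series, the wells at 0.01 and 0.02 μg/mL will show growth, while those at 0.04, 0.08 and 0.16 μg/mL will remain clear. The growth controls should be turbid, the sterility wells should be clear, and the triplicates should agree.

**Both preparations will show an MIC of 0.04 μg/mL.**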